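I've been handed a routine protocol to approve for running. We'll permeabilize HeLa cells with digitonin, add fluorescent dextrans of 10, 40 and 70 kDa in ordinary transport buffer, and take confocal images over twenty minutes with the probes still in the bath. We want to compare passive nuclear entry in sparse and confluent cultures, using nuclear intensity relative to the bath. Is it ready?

A dilute probe among so much cell scaffolding makes me pause, because solids can gather molecules by many weak interactions. With protein cargo, cytoplasmic remnants stay bright after washing and drag down the nuclear-to-cytoplasmic ratio. That's why import mixes can benefit from 0.01% Triton.

But that error needs a clinging probe and a readout that counts the remnants. Dextrans are hydrophilic, and my reference is free solution. Above all, I'm measuring passive permeability, where detergent-free buffer is the right choice: anything a detergent did to the barrier would become part of my answer.

I'll approve it as written, with the same digitonin treatment, time points and imaging settings for both cultures. The 70 kDa probe will provide the usual indication of damaged envelopes.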